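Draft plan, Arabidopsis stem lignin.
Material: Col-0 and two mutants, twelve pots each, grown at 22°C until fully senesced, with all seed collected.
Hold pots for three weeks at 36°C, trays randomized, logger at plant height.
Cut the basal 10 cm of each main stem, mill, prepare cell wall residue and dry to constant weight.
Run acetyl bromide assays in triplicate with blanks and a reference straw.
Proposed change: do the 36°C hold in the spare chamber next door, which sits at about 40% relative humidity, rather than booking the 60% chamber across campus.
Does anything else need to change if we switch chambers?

By the time the pots enter the chamber, the plants will have senesced fully and their seed will have been collected. That matters because humidity affects lignin chiefly through living tissue, by altering transpiration, water stress and the deposition of secondary walls. In a growing plant, three weeks at 36°C in drier air could affect a mutant with weak xylem more than Col-0, creating a difference that the assay would faithfully report. These stems, however, are dead, and their lignin was laid down during growth at 22°C. They can no longer mount such a response.

Stems held at 40% relative humidity will retain somewhat less water than stems held at 60%, and the genotypes might differ in how much they retain. Since lignin is expressed per unit mass, this would matter if the stems were weighed as they left the chamber. Instead, they are milled, extracted to cell wall residue and dried to constant weight, which removes the moisture difference from the denominator. The same drying keeps the hold from distorting the comparison with the reference straw through water content. Drier stems may be slightly more brittle, but the basal 10 cm is sturdy and is going to be ground anyway.

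Changes in the dead material itself are the remaining possibility. Fungal growth could consume polysaccharides and raise the apparent lignin fraction, but it needs considerably damper conditions, and the move to 40% makes it less likely still. Lignin is chemically stable at 36°C over this period, so neither humidity should appreciably alter the amount solubilized by acetyl bromide or its absorbance.

Within the experiment, all three genotypes share the same chamber, so humidity is not confounded with genotype. Randomized trays cover local gradients, and the logger will show whether the spare chamber holds its temperature. The lower humidity therefore has no plausible route to a meaningful change in the lignin result.

Use the chamber next door and keep the rest of the plan as written.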